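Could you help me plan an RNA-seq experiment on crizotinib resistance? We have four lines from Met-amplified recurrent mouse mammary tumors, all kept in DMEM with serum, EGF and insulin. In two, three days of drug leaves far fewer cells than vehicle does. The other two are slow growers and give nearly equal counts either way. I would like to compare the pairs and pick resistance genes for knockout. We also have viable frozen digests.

Hold the sequencing until you know that the slow pair is resistant. Amplified Met can still require hepatocyte growth factor (HGF), which your supplements may not replace. Idle cells give crizotinib little growth to inhibit, and your gene list could simply describe ligand starvation.

First, reclassify all four lines, alongside a non-amplified control. Run vehicle and 500 nM crizotinib for three days, each with and without 250 ng/mL HGF. Convert counts to doublings, log2(final/starting), and judge the drug within each HGF level. Growth that appears with HGF and disappears with crizotinib means sensitivity. Confirm that phospho-Met follows suit. This test matters because support for HGF dependence is sparse and other groups' findings conflict.

Next, compare Met copy number with the original material by qPCR. If it has dropped, rederive from your digests with HGF from the first plating, keeping a smaller unsupplemented flask.

Sequence a line as resistant only if its control proliferates and it keeps growing with Met inhibited. Harvest the groups in matched medium, remembering that HGF may blunt sensitivity in ligand-independent lines.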